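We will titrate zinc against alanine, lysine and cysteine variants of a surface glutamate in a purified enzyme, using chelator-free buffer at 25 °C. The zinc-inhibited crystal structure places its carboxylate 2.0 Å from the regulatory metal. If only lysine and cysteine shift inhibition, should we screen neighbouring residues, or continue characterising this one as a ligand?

Comments: Chelation would be the obvious concern, but your buffer avoids it.

An assignment could appear to rest here on substitutions that add chemistry, and these can alter inhibition without replacing a ligand. That probably happens at dopamine transporter D206, although labs disagree and each site needs checking. To mislead, however, the shifts must be standing in for evidence of contact. Your structure supplies that evidence directly, and some sites still bind zinc after losing a ligand. Continue with the glutamate.

1. Run the titrations as planned.
2. If alanine is silent, report the side chain as unnecessary for inhibition.
3. Cite the structure for coordination, which modest lysine or cysteine shifts alone could not establish.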